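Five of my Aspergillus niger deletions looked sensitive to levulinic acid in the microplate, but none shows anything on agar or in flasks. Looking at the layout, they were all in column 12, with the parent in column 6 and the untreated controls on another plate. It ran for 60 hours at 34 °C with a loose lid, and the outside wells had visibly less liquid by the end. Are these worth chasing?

Probably not. All five sat in an edge column that lost liquid, which concentrates the acid and distorts absorbance, while the parent was protected in the middle. With agar and flasks both negative, evaporation is much the likeliest explanation.

One plate would settle it. Scatter the mutants and parent across the inner wells, with four treated and four untreated wells each, at the same dose and matched pH. Fill the perimeter with water, except for a few treated parent wells in column 12, and incubate as before. If the parent looks sensitive there and the mutants look normal inside, drop them. Pursue only any that still lag in the inner wells.

For future screens, use a humid box or breathable seal, and keep controls on the same plate.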